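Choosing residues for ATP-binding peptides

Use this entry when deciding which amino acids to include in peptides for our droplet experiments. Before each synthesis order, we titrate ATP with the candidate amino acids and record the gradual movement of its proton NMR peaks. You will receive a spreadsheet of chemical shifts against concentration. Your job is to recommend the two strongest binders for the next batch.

Protons within ATP can report different Kd values, so one peak could select the wrong residues.

1. Fit each proton individually, because extreme estimates often reflect slight or near-linear movement.
2. Rank candidates by a Kd shared across protons, which favors stronger signals of binding, and show the individual estimates. If large, plateauing shifts conflict, list them separately, since pooling would hide that.
3. Exclude each proton in turn, trusting only orders that persist, because the others depend on the probe.
4. Confirm your selection by another technique before ordering, since pooling is unproven for amino acid–nucleotide pairs.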